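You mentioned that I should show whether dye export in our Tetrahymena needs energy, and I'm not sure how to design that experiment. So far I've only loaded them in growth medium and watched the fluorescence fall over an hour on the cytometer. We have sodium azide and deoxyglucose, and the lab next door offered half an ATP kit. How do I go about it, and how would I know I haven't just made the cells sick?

Compare export in fed, depleted and recovered cells. Load one batch, wash, and split it into 10 mM Tris, pH 7.4, with either 10 mM glucose or azide plus deoxyglucose (start at 10 mM each). Avoid growth medium, which supplies fuel. Read at 0, 15, 30 and 60 minutes, in three independent cultures. Energy dependence predicts slower loss with the poisons.

Spend the kit first on finding the mildest dose that lowers ATP by roughly 80% within 15 minutes, since Tetrahymena can be fairly azide tolerant.

To check for sickness, follow scatter and propidium iodide exclusion, then wash and refeed an aliquot at 30 minutes. Sluggish swimming is expected, but ATP, swimming and export should recover.

Look under the microscope too, because dye in food vacuoles leaves by egestion, which also needs energy.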